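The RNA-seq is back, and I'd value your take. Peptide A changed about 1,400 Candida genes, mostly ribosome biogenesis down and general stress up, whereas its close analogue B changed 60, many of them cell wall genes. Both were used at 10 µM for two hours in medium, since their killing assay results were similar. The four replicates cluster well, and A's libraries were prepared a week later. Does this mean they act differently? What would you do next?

Not necessarily. A's profile is the general stress response of cells that are growth arrested or dying, so my best bet is that A simply hit harder. Similar killing in buffer needn't mean similar potency in medium, where salt can largely disable one cationic peptide yet only weaken its close analogue. B's cell wall signature could be a milder version of the same action.

Library date is also confounded with treatment, unless controls were prepared alongside A, although batch alone is unlikely to give such a coherent pattern.

First, check whether B's 60 genes move the same way with A. Then measure growth and viability across twofold dilutions in your exact RNA-seq conditions. Repeat at doses giving equal, mild inhibition, around 20 to 30%, even if that takes very different concentrations of A and B. Sample at 20 to 30 minutes and prepare all libraries together. A qPCR pilot will show whether the difference survives before you resequence.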